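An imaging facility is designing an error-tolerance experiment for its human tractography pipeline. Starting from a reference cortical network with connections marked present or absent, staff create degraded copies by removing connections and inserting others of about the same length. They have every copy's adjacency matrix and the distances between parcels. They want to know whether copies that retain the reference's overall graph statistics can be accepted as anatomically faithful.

A quick pass mark based on those statistics would accept some copies whose hubs have moved. The reason follows from how the network is built.

Nearby parcels connect often and share neighbors, so short edges close many triangles. A node with degree k and t triangles has clustering C = 2t/[k(k − 1)]. Moving short edges tends to reduce t and shift the clustering distribution. Long edges close fewer triangles but often link hubs, so moving them changes who has high degree.

Now write KS = max over x of |F_copy(x) − F_reference(x)|, where F is a cumulative distribution. The usual score, max(KS), takes the largest value across degree, clustering, betweenness and edge length. Node identities appear nowhere in it. It should therefore react more to short-edge moves, even though long-edge moves displace hubs more. The procedure follows.

First, measure this imbalance. Progressively exchange edges for absent ones of similar length, once per edge, in ascending, descending and random length order. Average the four components and nodal degree correlation over about 30 runs.

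Second, and most important, restore the missing identities. For each copy, calculate degree rank correlation and recovery = shared edges / reference edges. Divide edges at roughly 30 and 90 mm, giving recovery and false edges / copy edges in each band.

Third, set tolerances for both score and correlation from pairs of real people at equal parcellation and density.

Two further steps apply if a wiring rule supplies the copies. Because geometry alone can produce triangles, compare it with fitted distance-only and smoothed-random-map similarity rules. Then hold distance nearly fixed in 10 mm windows and compare the hit rate of its likeliest edges with connection density. Equality at long range argues for another rule.

The triangle explanation is likely rather than proven, and support for the rewiring effect is limited. Confirm it through the first step.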